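Is a cell the same after it has been freed from its tissue? Immunologists studying the membrane around the mouse brain have reason to doubt it. Its T cells reportedly die more readily when stimulated after digestion than before, possibly because one stress leaves them unable to bear another.

Sequencing offers firmer evidence. Cells transcribe stress genes during dissociation, even in the cold, so a cold preparation used as the reference makes those transcripts seem native. In both fields, the isolation procedure leaves its mark on the measurement.

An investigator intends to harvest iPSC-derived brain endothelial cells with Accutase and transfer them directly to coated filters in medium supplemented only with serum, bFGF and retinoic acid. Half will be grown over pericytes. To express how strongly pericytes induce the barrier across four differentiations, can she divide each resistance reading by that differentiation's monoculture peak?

Her denominator comes from newly dissociated cells, and any lingering reaction to that treatment will enter every ratio. Accutase is her tissue digest, and the monoculture is her cold reference. Plated this way, it can peak at about half its potential while still being confluent and exceeding the accepted 1,500 Ω·cm². Because pericytes repair the shortfall, her analysis could show twofold induction where a healthy control would show none.

The immunologist can postpone digestion, but she must dissociate before seeding, so she needs to protect the cells. She should include the ROCK inhibitor Y-27632 at 10 µM for the first 24 hours, just as for thawed cells, and remove it from both compartments before introducing pericytes. She can then normalise as proposed, reporting absolute peaks and week-long time courses so that readers can see whether the denominator was high and stable.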